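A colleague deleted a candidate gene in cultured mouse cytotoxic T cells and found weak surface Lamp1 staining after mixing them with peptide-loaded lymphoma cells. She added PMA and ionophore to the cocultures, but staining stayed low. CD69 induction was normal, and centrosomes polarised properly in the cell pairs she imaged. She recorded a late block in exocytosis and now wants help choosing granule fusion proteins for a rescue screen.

Test target contact before building the screen. The drugs bypass proximal TCR signalling, but robust degranulation still needs integrins to engage the target. Talin loss can produce her whole pattern, and imaging existing pairs overlooks every cell that failed to attach.

1. Measure Lamp1 and CD69 at 90 minutes with no stimulus, drugs, antigen-loaded targets, and both. Start at 10 ng/mL PMA and 1 µM A23187, and titrate antigen. Include 10 µg/mL LFA-1-blocking antibody and an isotype control.

2. For each genotype, subtract Lamp1 with drugs alone from Lamp1 with drugs plus targets. This is the key comparison. Selective loss of the increment suggests faulty contact. A weaker drugs-only response suggests faulty secretion, provided controls rise clearly above background.

3. Mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Calculate conjugation as double-positive flow events divided by all T cell events.

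4. Compare beads carrying peptide-MHC with beads carrying both peptide-MHC and ICAM-1. The ligands must share a bead. A missing ICAM-1 boost implicates the LFA-1 pathway.

5. If integrins are implicated, measure adhesion to ICAM-1 and pulling on DNA tension probes, since cells can bind without pulling.

She should also stain the targets for ICAM-1. If they lack it, ineffective LFA-1 blockade leaves other integrins in play.

The evidence comes mostly from cultured mouse cells and is mixed across laboratories, so she should confirm that targets boost the drug response in her own controls. A separate role for force is less certain than the need for contact.

The screen becomes worthwhile once contact proves intact. Meanwhile, her record should say that the gene supports efficient target-induced degranulation, that bypassing proximal signalling gives no rescue, and that adhesion, granule delivery and fusion remain candidates.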